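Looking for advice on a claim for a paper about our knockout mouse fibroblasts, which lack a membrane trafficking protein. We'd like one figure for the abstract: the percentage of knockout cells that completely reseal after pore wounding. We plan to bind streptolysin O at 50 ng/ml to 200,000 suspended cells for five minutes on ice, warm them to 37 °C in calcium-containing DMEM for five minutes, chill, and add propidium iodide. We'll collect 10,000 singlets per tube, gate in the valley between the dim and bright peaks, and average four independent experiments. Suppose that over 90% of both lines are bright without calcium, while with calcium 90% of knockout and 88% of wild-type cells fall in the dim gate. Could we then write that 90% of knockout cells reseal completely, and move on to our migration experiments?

The calcium-free tubes show that the toxin can wound over 90% of both lines, so a knockout that simply binds too little streptolysin O is an unlikely explanation. Those tubes also suffer calcium deprivation, but a few minutes of that should not make nearly all fibroblasts permeable. Could destroyed cells disappear from the count? They could, since 10,000 singlets describes only what remains, although nothing here points to heavy loss.

What does dim mean, though? My only reference is cells that cannot repair at all, whose nuclei can load heavily with propidium iodide. A cell that removed most of its pores but kept a few could take up far less dye and still fall below the valley. The whole dim peak could sit several times higher than intact cells and I would still count 90%. To say "completely", I need to compare it with cells that were never wounded, and the plan has none.

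Does the wild type supply that comparison? No, because it was wounded too, and 90% against 88% says nothing about where cells lie within the gate. A trafficking defect could plausibly leave a small residual leak, so this gate could hide the very phenotype of interest. The lines might also differ in size or autofluorescence, so each needs its own baseline. Averaging four experiments would tighten the percentage without changing what it measures.

I am confident that these data would not establish complete resealing, although the knockout may well repair normally. Before moving on, I would include a toxin-free tube of each line in every experiment, with identical calcium, temperature shifts and dye exposure. If the wounded dim peak overlays that baseline, I would write that 90% of recovered knockout cells excluded propidium iodide after five minutes of repair. If it is shifted upward, I would report the shift and the fraction within the unwounded range instead.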